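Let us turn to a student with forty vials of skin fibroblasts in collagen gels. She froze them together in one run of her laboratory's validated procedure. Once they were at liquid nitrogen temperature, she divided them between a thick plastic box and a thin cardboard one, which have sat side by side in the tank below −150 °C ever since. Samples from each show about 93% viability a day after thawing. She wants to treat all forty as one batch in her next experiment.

A hasty verdict that different boxes mean different freezing histories would split a perfectly good batch in two. You can see where the suspicion comes from. When warm vials go into a freezer inside passive containers, the walls and thermal mass govern how quickly they freeze. One container can be several times faster than another, and similar next-day viability can conceal later differences in growth and secretion. Had she frozen them that way, we would want a temperature trace from each container and several days of culture.

But look at the order of events. Her vials froze together, and they were already at storage temperature when she divided them. Neither box had any part in the cooling. Since then, both have stayed in the same cold surroundings, where wall thickness makes no practical difference.

So her reading is right. She should treat the forty vials as one batch, assign them randomly to her experimental groups, thaw them all by the same procedure, and carry on with her ordinary controls.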